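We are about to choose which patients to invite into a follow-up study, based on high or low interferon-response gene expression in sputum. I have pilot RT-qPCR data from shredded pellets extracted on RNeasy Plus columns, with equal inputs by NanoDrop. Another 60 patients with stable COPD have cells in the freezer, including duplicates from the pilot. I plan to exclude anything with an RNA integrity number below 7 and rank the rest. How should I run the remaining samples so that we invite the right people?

The usual approach is to extract these like cultured cells and trust the DNA removal column, but that leaves bacterial DNA in sputum RNA. The likely reason is that bacteria survive both buffer and shredder, and the column only captures free DNA. Your NanoDrop counts the contaminant as RNA, so patients with more bacteria get less real input. Reference genes can correct some of that, but cannot recover a transcript that has dropped below detection, and you could misclassify people.

Don't try to rescue the pilot extracts with DNase. Clearance can take several rounds, which damage RNA and push Ct values later. Start again from the duplicates and treat everyone alike.

Take about one million cells per extraction and add 350–600 µL of Buffer RLT Plus, bearing in mind that beads hold back some liquid. **Vortex for 5 minutes with a mixture of 0.5 and 1.0 mm ceramic beads before any column.** Use these small sizes, because 3 mm glass is less thorough. Centrifuge for 1 minute at 12,000 × g, transfer the supernatant to the gDNA eliminator, and purify its flow-through with no DNase. Keep your present kit, as the beads and that column work together. Its total RNA variant will retain fragments under 200 nucleotides if storage has degraded the samples.

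This has not been widely validated, so begin with a few samples divided between bead and no-bead extraction. Confirm that your polymerase gives no bacterial product without template, then test the RNA directly with universal bacterial primers. You want the band to disappear with beads.

Finally, drop the integrity cutoff, because bacterial RNA remains and distorts it. Measure roughly 75 and 400 bp regions of a single human housekeeping transcript with similarly efficient assays. Calculate ΔCt = Ct(long) − Ct(short), and flag unusually large gaps as degraded before ranking patients.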